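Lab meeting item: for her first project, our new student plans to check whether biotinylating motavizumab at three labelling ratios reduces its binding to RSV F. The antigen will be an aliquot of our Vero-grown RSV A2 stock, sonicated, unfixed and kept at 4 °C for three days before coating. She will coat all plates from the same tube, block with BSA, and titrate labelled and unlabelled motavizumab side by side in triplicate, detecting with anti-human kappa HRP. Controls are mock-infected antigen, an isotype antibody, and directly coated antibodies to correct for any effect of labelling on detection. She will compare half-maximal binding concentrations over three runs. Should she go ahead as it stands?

Her signal measures kappa chains retained on the well, so a shifted curve could reflect weaker binding, poorer detection or a change in the antigen. Biotin on light-chain lysines could hinder the anti-kappa reagent and imitate lost binding, but the directly coated antibodies address that. Using anti-kappa also avoids the rising signal per antibody that streptavidin would give at higher labelling ratios. Heavy labelling might make the antibody sticky and conceal a loss, which would show up on the mock-infected antigen, while the isotype antibody covers general IgG binding.

The antigen's history looks more worrying at first. Sonication and days at 4 °C can let metastable prefusion F convert to the postfusion form, which would undermine an assay with a prefusion-specific antibody. Motavizumab, however, recognises antigenic site II, which is present in both conformations, so conversion will not remove its target. Loss of infectivity is irrelevant to binding, and the truncation associated with growth in Vero cells affects G, not F. Because all plates are coated from one tube and the antibodies run side by side, any remaining variation in antigen quality is shared within each comparison.

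Unchanged curves could also hide a small affinity loss, since motavizumab binds very tightly and can attach bivalently to coated antigen. That limits the claim to apparent binding in this ELISA, but half-maximal concentrations from full titrations are a reasonable practical test of labelling damage. Inactivation of a substantial fraction of the antibody would still shift the curve, and three ratios over three runs will show whether any shift grows with labelling and exceeds ordinary variation.

I see little risk that the design will mislead her on the question she is asking. She should go ahead as it stands.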